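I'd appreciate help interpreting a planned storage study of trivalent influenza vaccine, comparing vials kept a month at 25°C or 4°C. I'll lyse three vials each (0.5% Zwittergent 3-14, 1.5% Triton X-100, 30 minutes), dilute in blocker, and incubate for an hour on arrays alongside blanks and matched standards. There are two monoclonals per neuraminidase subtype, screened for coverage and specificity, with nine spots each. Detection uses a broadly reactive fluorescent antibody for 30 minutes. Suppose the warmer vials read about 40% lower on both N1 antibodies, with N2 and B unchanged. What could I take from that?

Because our detection antibody is broadly reactive, subtype identity rests on the capture spots. Could the N1 spots be reporting another component? The antibodies were screened for specificity, and both would need to misbehave similarly. More decisively, N2 and B haven't fallen, so their binding could not supply the missing 40%. Any steady cross-reactive contribution would make us underestimate the N1 loss.

Could warming instead have changed extraction or the assay generally? We treat both sets alike against matched standards, and N2 and B serve as internal comparisons. A general recovery problem should lower them too. Selective N1 aggregation is possible, but that would itself be storage damage. Agreement between two monoclonals also makes a quirk of one antibody unlikely, although their epitopes could overlap.

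We can take it that a month at 25°C reduced antibody-recognizable N1 by about 40% relative to 4°C, most likely through loss of native structure, and that N1 is the least stable of the three neuraminidases by this measure in this formulation. That doesn't translate directly into 40% less protection. To connect it with function, we would next compare the N1-inhibiting antibody responses raised by the two sets of vials.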